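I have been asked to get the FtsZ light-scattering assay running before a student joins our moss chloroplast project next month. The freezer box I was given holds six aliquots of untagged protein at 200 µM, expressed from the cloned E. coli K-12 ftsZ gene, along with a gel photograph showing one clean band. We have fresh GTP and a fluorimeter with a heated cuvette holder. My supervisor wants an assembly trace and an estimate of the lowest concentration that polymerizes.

My first decision is the buffer, and that depends on whose FtsZ this is. Recombinant FtsZ1-2 and FtsZ2-1 from Physcomitrella aggregate around neutrality and when salt is raised, which is why they are assayed in glycine at pH 10. These tubes belong to a moss project, but the gene is E. coli's own. That protein polymerizes well in standard buffers, so I will use one.

I will make 50 mM MES-KOH pH 6.5, 50 mM KCl and 10 mM MgCl₂, and spin a thawed aliquot to clear it. With 12 µM protein at 30 °C, I will record right-angle scattering at 350 nm until the baseline is steady, then add 1 mM GTP. I expect a quick rise, followed by a decline once the GTP runs down. A second cuvette will get GDP as the control.

For the threshold, I will repeat this over a dilution series, plot the plateau increase against protein concentration, and extrapolate the linear part to zero signal. That intercept estimates the critical concentration.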